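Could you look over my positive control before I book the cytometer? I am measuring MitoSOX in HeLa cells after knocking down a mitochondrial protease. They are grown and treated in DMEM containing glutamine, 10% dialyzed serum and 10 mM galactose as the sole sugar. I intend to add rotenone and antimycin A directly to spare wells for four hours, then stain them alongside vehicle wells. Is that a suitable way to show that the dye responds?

MitoSOX fluorescence rises when superoxide from a blocked respiratory chain oxidizes the dye. In glycolytic cancer cells, glucose can mask that response over several hours, so the inhibitors may need glucose-free medium, although labs disagree on this. Your galactose medium with dialyzed serum already lacks glucose, so go ahead as planned. Add the inhibitors directly, stain with 5 µM MitoSOX for 30 minutes, wash, and check that the live-cell median exceeds vehicle. Include a viability dye and shorten the exposure if necessary, because galactose-grown cells depend on respiration.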